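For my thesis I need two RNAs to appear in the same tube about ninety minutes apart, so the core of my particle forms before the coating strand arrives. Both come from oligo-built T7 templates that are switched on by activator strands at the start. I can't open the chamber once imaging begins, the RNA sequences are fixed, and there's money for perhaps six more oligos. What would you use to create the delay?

I'd hold the coating gene's activator on a blocker strand and release it with RNA from a small, always-on timer gene. Spare blocker absorbs the timer RNA first, so the delay is roughly the spare blocker divided by the production rate.

1. Order four oligos: two for the timer gene, a coating activator extended with a toehold, and a blocker that covers it and carries its own eight-base toehold for the timer RNA. The two genes need different activator sites, so use the remaining oligos to change one if they're shared.
2. Check in NUPACK that the timer RNA avoids your particle strands. It resembles the activator, so omit the promoter bases and minimize its overlap with the coating template.
3. Preanneal activator and blocker. Try 50 nM coating template, 100 nM activator, 10 nM timer and 0.25 to 2 µM spare blocker, adding polymerase last.
4. Calibrate at imaging temperature with the core gene present, since they share polymerase, running gel samples every twenty minutes. Adjust the blocker to reach ninety minutes, and recalibrate for each enzyme lot.

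Expect a gradual onset, and confirm that transcription lasts three hours. A cheaper fallback is one DNA oligo that captures the coating RNA until saturated, provided the resulting hybrids don't stick to your core or disrupt assembly.

If a head start for the core is enough, nick the coating promoter at -12 on the nontemplate strand (three oligos) and keep the core's nick on the template strand. That roughly halves coating transcription at 30 °C. Some coating RNA still appears early, so add the capture oligo for a true lag, and calibrate as above.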